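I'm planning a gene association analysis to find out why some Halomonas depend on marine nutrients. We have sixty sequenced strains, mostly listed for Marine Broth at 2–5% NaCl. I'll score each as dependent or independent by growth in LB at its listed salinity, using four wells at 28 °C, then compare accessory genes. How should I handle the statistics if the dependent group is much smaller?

Best answer. Before choosing a test, look at how strains enter that group. You replace a whole medium and assume that one ingredient's old level remains sufficient. If the need for it shifts with the background, a dosing problem gets scored as a deficiency, and replicates just repeat the error.

Your dependent group would probably be mostly strains that can grow in plain LB, so any associated genes would be misread as nutritional.

How much salt Halomonas needs depends on the base medium, by an unknown mechanism. Expect 8% NaCl alone to rescue some three quarters of your low-salt negatives. Score LB at 80 g and 20 g total NaCl per litre as well as the listed level, with Marine Broth controls and 14 days from frozen stock. Call a strain nutrient-dependent only if it fails all three and adding the nutrient restores growth. Then count the group, because it may be too small for association testing.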